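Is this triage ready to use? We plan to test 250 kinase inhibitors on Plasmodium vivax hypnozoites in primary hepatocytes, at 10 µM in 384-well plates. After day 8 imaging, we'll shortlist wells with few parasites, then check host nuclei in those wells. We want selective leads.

**Best answer:** Your readout runs through cells that you're also drugging, and such readouts can move for reasons unrelated to the question. In cholera bacteria, for instance, losing efflux pumps raises an iron-starvation marker through a separate stress pathway.

Your complication is that damaged hypnozoites are counted until cleared, apparently by healthy hepatocytes. Counts often rebound when the host is poisoned, so a useful inhibitor could miss your shortlist.

Count nuclei in every well before shortlisting. A toxic well full of parasites doesn't establish inactivity, since the compound may work selectively below 10 µM. Retest anything losing about a fifth of its nuclei or more at 1 and 0.1 µM, regardless of parasite count, and keep those that reproducibly inhibit without host loss.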